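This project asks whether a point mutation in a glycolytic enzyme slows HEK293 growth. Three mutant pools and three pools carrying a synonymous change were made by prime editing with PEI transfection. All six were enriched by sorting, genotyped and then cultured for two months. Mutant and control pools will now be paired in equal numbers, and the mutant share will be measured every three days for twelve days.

**Interpretation.** An edited fraction can fall for reasons unrelated to the edit when it is tracked just after PEI transfection, probably because heavily loaded cells die or lag while lightly loaded cells expand. Here, both competitors went through the same procedure and have had two months to recover. Neither starts with a fresh delivery burden, so we will analyze this as an ordinary growth competition.

**Primary estimate.** For each mixture, we will calculate log2[f/(1 − f)], where f is the mutant share of cells, and regress it on time in days. The slope estimates the difference in net doublings per day. All time points, including the day of mixing, will enter the fit.

**Uncertainty.** Each independent pair contributes one slope. We will report the mean of the three slopes with its 95% confidence interval and plot each pair separately.

**Decision.** A consistently negative slope with an interval excluding zero will be read as a growth cost of the mutation. Otherwise, we will state the largest cost compatible with the data.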